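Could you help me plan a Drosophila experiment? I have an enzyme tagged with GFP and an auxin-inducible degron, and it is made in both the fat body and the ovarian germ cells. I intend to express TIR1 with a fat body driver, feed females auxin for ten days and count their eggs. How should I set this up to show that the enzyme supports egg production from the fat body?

Your enzyme is also in germ cells, and ten days is a long exposure. In C. elegans, prolonged auxin with the nominally somatic eft-3p::TIR1 driver can deplete germline protein too. Results differ between labs, and in flies this is only a risk, so check it.

Image germ cells and fat body after ten days with and without auxin, including tagged flies lacking TIR1. If only the fat body loses signal, keep your design. If germ cells lose it too, withhold the claim until another driver or shorter feeding changes egg counts while measurably sparing them.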